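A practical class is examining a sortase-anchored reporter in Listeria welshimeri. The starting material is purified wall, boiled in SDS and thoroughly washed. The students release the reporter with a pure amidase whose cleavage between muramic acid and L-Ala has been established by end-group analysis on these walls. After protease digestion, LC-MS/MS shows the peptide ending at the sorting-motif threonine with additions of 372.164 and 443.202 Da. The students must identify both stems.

**1. The usual approach predicts stems from the enzyme's stated activity, which may not describe every cut in a digest. When does that flaw matter?**

It matters when the activity is inferred only from fold or homology, or when intact cells supply additional hydrolases. Anchors released from intact C. difficile by the presumed amidase CD27L can lack L-Ala and begin at D-Glu. Accurate mass can conceal the change, because positions 2–4 of a stem have the same formula as positions 1–3. Such digests call for candidates both with and without position 1.

**2. Is there a reason to expect that problem in this class?**

No, there is not. The enzyme's cut has been established chemically on these same walls, which have been stripped of active cellular hydrolases. Nothing in the preparation should remove the first alanine. The students can predict ordinary amidase products, which lack sugars and begin with L-Ala.

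**3. How should they assign the two additions?**

First, they calculate the protein's peptide through the sorting-motif threonine. Next, they add 71.0371 Da per Ala, 129.0426 Da per Glu and 172.0848 Da per meso-diaminopimelate (mDAP). One of each accounts for 372.164 Da, so the lighter species carries the tripeptide spanning positions 1–3. A second alanine gives 443.202 Da, the tetrapeptide ending in D-Ala.

They then annotate the fragments. Both stems should lose 71.037 and 200.080 Da from the N terminus. The tetrapeptide can also lose its C-terminal alanine as 89.048 Da. Threonine-containing y ions shifted by 172.085 Da identify mDAP as the attachment residue. Each assignment should rest on several concordant ions that the reporter's own residues cannot explain.

Finally, they report both stems with L-Ala first, noting that the stereochemistry follows from known wall chemistry.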